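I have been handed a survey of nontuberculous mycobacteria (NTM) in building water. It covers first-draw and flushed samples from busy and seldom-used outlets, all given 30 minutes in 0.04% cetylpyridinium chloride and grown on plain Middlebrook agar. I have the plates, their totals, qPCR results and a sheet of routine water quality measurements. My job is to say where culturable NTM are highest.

I am tempted to sort by colony total, but that assumes everything surviving the detergent is a mycobacterium. It only removes a portion of the other bacteria, so a heavy starting load could leave plenty. My biggest totals might be less than 10% NTM while modest ones are mostly real.

Could qPCR reassure me? No, standing water can favor both groups, so the two results could agree even if I were counting the wrong organisms. I should look for heterotrophic counts on that sheet. Thousands per milliliter would worry me far more than a hundred, though I have no validated cutoff.

So I need identities. I will choose at least 10% of each sample's colonies at random, bead-beat them and run MALDI-TOF against a mycobacterial library with a positive control. Unknowns get acid-fast staining or sequencing, and failed subcultures get their own tally.

Then I will multiply each total by its own ratio of NTM to isolates analyzed, and only then sort. Wherever that leaves little despite strong qPCR, I will give both results and call the culture compromised, since NTM could be buried under competitors.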